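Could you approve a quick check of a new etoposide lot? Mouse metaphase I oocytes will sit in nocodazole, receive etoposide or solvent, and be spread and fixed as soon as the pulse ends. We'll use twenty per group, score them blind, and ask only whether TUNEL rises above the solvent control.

You are relying on a probe getting into a structure, and sites it can't reach go uncounted. Huntingtin clumps can look hollow with one antibody yet solid with another, probably because the first one's site is less available inside. Likewise, damaged oocytes left to recover in nocodazole develop disorganised bivalents and can lose TUNEL signal while still broken, probably through reduced access.

That loss develops during recovery, however, and you fix before any. Immediately after damage, TUNEL still rises in nocodazole, which is all your question requires.

Run it as written. Label both groups together, use one exposure setting, and compare background-subtracted chromosome intensity per oocyte. A clear rise tells you that the lot is active.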